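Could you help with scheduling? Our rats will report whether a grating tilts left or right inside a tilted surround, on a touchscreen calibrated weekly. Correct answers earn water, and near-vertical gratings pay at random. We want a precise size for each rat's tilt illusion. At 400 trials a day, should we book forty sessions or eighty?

Display drift is the usual fear in a long run, but weekly calibration covers that. My concern is that you pay for physical accuracy while measuring a departure from it. Any learner whose errors fall mostly on one side earns more by leaning the other way. Your rats can learn such a lean for each surround, so extra sessions may give you a more precise underestimate. I can only suspect how much rats will do this.

Paying randomly near vertical won't prevent it, nor will paying always or never, because errors on the other gratings remain lopsided. Change the rule before booking anything. Interleave trials without a surround, and after each trial update a joint fit, with a perceptual shift for each surround, zero shift without one, and one shared decision bias. Steady it with priors from earlier sessions. Put each reward boundary at that surround's estimated shift, leaving out the decision bias.

Then book forty sessions and regress the daily estimates on session number. Extend only if they show no shrinkage and the interval is still too wide.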